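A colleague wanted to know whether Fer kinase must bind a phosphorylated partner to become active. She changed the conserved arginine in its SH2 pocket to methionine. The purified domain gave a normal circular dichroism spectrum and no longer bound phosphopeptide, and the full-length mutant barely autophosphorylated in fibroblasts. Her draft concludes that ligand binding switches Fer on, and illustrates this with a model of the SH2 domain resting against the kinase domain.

Most people would check folding and binding just as she did. However, a pocket mutation can leave an SH2 domain folded while disturbing the surface that activates the kinase, and circular dichroism would miss this. Such damage could explain none, some or all of her result.

She should record ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant domains without peptide, so that no difference can come from lost binding. The pH, salt, temperature and concentration must match. For each assigned residue, she should calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²], flagging vanished peaks and shifts about two standard deviations above the barely moving majority. She should then mark these residues on an active-state model.

Changes confined to the pocket support her reading. If they reach the kinase contact, she can claim only that an intact pocket is needed and appears coupled to the interface. She could then screen other substitutions or test whether peptide stimulates purified wild-type Fer. Shifts alone do not prove a weaker contact, and evidence for this problem is thin, so her mutant may well pass.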